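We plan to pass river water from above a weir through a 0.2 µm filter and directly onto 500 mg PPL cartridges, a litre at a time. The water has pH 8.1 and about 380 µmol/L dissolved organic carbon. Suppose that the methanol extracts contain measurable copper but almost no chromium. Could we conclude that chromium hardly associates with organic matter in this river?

You would be describing the whole water from the part that a separation keeps. Separations sort by physical properties, so anything sorted into the waste seems never to have existed. In worm extracts made without detergent, for instance, a spin to clear debris also removes membrane-bound protein, which then looks scarce.

PPL sorts partly by charge. At your pH, most organic ligands are ionised and escape with their metals. Your totals would be low, and you could dismiss chromium merely because its carriers were not caught.

The size of the loss depends on the element. In fresh river water, loading at pH 2 retains about four times the carbon, which outweighs dissociation of complexes: copper yield doubles, while chromium rises tens of times. Copper and nickel stop benefiting by a salinity of about 17.

Before concluding anything, extract replicates at natural pH and after adjustment to pH 2 with trace-metal-grade HCl. Subtract blanks, which can be substantial for chromium, and test inorganic spikes, since acid may create associations. Report the acidified result as chromium extractable by PPL at pH 2.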